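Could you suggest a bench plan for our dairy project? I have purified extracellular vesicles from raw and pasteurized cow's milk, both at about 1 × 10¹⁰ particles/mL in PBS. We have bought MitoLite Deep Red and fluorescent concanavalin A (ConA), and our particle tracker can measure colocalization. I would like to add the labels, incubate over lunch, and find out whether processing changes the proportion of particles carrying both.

Plan on two additions, with MitoLite before lunch and ConA afterward. These labels recognize different things, yet adding them together can wipe out most of the MitoLite counts and conceal a processing effect.

First titrate each separately, avoiding saturation and particles in dye-only blanks. Mix 10 µL of vesicles with 1 µL of MitoLite working solution and keep them dark at room temperature, trying an hour to begin with. Add 1 µL of ConA working solution directly. At the two-hour mark, top up to 1 mL with PBS and read scatter and both colors.

Support for this schedule comes from few vesicle sources, so check both milks using matched unstained, single-label, simultaneous and sequential tubes. In each color, compare the fluorescent share of scatter counts with the single-label value. If sequential staining loses more than replicate variation explains, wait longer before ConA or lower its dose.

Milk also contains nonvesicular particles, so confirm that colocalization disappears after 30 minutes in 0.5% NP-40 before dilution. Then compare the milks, expressing double positives against each color's total.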